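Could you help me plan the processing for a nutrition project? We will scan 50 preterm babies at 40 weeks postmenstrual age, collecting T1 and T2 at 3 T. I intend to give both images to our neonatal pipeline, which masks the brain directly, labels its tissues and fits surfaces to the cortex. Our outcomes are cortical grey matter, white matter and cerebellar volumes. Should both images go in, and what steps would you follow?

These images get their contrast from the way tissues relax after excitation. Newborn white matter is watery and largely unmyelinated, so it appears bright against the cortex on T2. That makes T2 the usual basis for labelling brain tissue at this age.

There is one neonatal job in which supplying both images calls for care. When a tool such as FSL Betsurf fits the outer scalp, adding T2 can worsen agreement with tracings on T1, mostly through local errors that the mean understates. The reason is unknown. If you needed a locally accurate scalp, I would suggest automatic thresholding of T1.

However, all your outcomes lie inside the brain, and your pipeline masks the brain directly. No scalp surface enters any of your volumes, so you can follow the ordinary route.

1. Inspect both images for motion and complete brain coverage, including the bottom of the cerebellum. Set your exclusion rules before looking at the nutrition data.
2. Register each baby's T1 rigidly to the T2, and check the overlay at the ventricles and cortex.
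3. Correct uneven intensity, unless the pipeline already does so.
4. Generate the brain mask and check that it has not clipped any tissue you intend to measure.
5. Run the segmentation with both inputs and an atlas suited to term age.
6. Review the labels over T2 in all three planes. Look especially for fluid labelled as white matter, and correct or exclude failures without knowing the baby's diet.
7. Multiply each tissue's voxel count by the voxel volume in cubic millimetres, then divide by 1,000 to obtain millilitres.

Use the same settings for every baby, and go ahead with both images as you planned.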